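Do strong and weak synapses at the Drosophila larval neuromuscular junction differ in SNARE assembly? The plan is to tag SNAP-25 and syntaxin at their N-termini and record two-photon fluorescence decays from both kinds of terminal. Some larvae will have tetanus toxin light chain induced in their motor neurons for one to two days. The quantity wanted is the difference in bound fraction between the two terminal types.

Begin with the photons. Free donors decay with lifetime τD, and donors bound to an acceptor decay with a shorter lifetime τDA. Before convolution with the instrument response, the decay is

F(t) = A[(1 − f) exp(−t/τD) + f exp(−t/τDA)],

where f is the bound fraction. A reference defines zero only if its own f is zero. Donor-only boutons meet that condition by construction.

Now let silenced boutons have bound fraction r. Using them as the blank yields f − r, so the comparison of strong (S) and weak (W) terminals becomes

(fS − rS) − (fW − rW) = (fS − fW) − (rS − rW).

Each value is too low by its own r, and the difference survives only if the two remainders match.

In dissociated cortical neurons, r is large. Cleaving the third SNARE removes shaft FRET, which comes from post-fusion complexes supplied by exocytosis, yet boutons retain about 12–16% binding out of a normal 30–35%. Whether fly terminals do likewise has to be measured, which gives the following procedure.

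1. Determine τD in donor-only boutons of each terminal type, and hold it fixed in the fits.
2. Fit f with and without light chain, at matched, near-endogenous acceptor expression.
3. Check that treated shafts reach the donor-only level, and troubleshoot cleavage if they do not. If untreated shafts are already low, verify cleavage by immunostaining.
4. Compare treated boutons with donor-only boutons. Agreement means there is no detectable remainder. A clear excess is r, to be reported as toxin-resistant FRET.

The equation contains nothing that identifies the complexes behind r, so it cannot show that they are binary. Nor can a signal measured with release blocked stand for readiness to release. For these larvae, report fS − fW from the donor-only calibration, with rS and rW listed alongside.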